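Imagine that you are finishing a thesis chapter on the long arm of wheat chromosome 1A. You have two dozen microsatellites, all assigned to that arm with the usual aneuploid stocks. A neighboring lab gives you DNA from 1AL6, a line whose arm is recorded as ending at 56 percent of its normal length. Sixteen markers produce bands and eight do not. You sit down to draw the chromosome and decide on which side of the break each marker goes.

Most of us would draw those sixteen on the centromere side. But the microscope measured a chromosome, and your PCR searched an entire genome. Distal sequence surviving anywhere will give a band, and 1AL6 does retain some markers from the outer 39 percent of the arm. Your eight absences support distal positions, though not necessarily adjacent ones. Your sixteen bands remain unresolved, however often you repeat them.

So get two more lines: 1AL1, breaking at 0.17, and 1AL3, at 0.61. Score everything, including several known distal markers spaced well apart. The losses should fit inside one another like nesting dolls, with whatever a longer arm lacks also missing from each shorter arm. A line that keeps violating that order cannot define a boundary.

Now draw. Markers present in both new lines go inside 0.17, those present only in 1AL3 go between 0.17 and 0.61, and those in neither go beyond 0.61. Linkage should broadly agree.

The evidence about 1AL6 is slim and the mechanism is unconfirmed, so compare your own sample with 1AL3.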